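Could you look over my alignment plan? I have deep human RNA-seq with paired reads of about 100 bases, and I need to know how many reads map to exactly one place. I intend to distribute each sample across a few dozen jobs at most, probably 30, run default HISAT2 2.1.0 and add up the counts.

The detail that matters is that one sample passes through 30 separate processes. HISAT2 then reports some otherwise multimapped reads as unique. Expect your total to rise by 1–2% and secondary alignments to fall by up to a tenth or so, with an almost unchanged alignment rate. A higher total does not establish greater accuracy.

Align one typical sample your way and twice undivided, with matching settings and threads per process, and compare unique counts. If the gap exceeds the difference between the repeats and matters to your conclusion, give each sample one process.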